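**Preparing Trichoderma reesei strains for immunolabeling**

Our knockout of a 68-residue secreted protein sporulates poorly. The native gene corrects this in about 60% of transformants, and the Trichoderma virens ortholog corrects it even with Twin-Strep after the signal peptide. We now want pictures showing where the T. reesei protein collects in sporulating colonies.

1. **Build several fusions and preserve the working T. virens one.** Try the same design, a single Strep tag and another site, preferably away from important residues. Shared function does not guarantee shared tag tolerance, so the copied design may be completely inactive. The odds are unknown, and each fusion needs testing.
2. **Start with four transformants each.** With untagged rescue at p = 0.6, ln(0.05)/ln(1 − p) rounds up to four, giving a 95% chance of a rescuer if activity is unchanged.
3. **Count spores before imaging or expanding.** Compare wild type, knockout and untagged complement, because an inactive fusion can still localize correctly.
4. **Check secretion and size.** Redesign if several transformants secrete intact protein without rescue, since more colonies will not restore activity.
5. **Fall back on the tagged T. virens protein if necessary.** Report it as a surrogate, because it is a different molecule.
6. **Blot wild-type fractions for untagged native protein.** This tests the location independently. Include compartment markers and a lysis control to expose contamination.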